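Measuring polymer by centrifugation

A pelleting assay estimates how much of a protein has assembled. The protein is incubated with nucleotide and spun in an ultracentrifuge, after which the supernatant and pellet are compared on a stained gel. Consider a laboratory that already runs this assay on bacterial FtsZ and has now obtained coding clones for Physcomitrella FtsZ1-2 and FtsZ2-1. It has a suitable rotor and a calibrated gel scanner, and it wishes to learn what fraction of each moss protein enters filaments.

A centrifuge collects precipitate as readily as polymer. In the usual FtsZ buffers, at pH 6.5–7.5, both moss proteins aggregate and can pellet without assembling at all. Adding more KCl causes further precipitation, while sodium is inhibitory. The assay must therefore be moved into **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, with every buffer adjusted using KOH.

First, make cleavable N-terminal His₆-SUMO fusions lacking the predicted transit peptides, which span 86 residues in FtsZ1-2 and 42 in FtsZ2-1. Grow autoinduced cultures at 22–25 °C. Extract and purify in 25–50 mM glycine pH 9.5 containing 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Cut off the tag in the presence of 0.5 mM GDP.

Second, select a gel-filtration buffer for each isoform. Transfer one small portion to pH 9.5 with 150 mM KCl and another to pH 10.5 with 50 mM KCl, and compare soluble recovery after centrifugation.

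Third, clear the stock by spinning it, and dilute it to 7.5 µM in the pH 10 buffer. Incubate parallel tubes with 5 mM GTP, with GDP and without added nucleotide for ten minutes at 25 °C. Ultracentrifuge at that temperature and load equivalent proportions of pellet (P) and supernatant (S). Calculate P/(P + S), then subtract the GDP value from the GTP value. Thin filaments may sediment incompletely, so check whether a longer spin changes the answer.

Finally, examine unspun reactions with their glycerol retained. Adsorb for 30 seconds, rinse the grid three times with water, and apply 2% uranyl acetate. Only GTP samples should contain filaments.

The buffer has a narrow evidence base, which makes the control pellets an important check on each batch. The fractions obtained describe behaviour at pH 10 and need not match those in the organelle.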